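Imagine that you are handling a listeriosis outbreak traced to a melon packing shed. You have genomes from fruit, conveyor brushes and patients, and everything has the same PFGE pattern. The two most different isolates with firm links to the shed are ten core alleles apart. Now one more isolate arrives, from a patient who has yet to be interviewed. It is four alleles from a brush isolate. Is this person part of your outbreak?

Four sounds convincing, doesn't it? But suppose the lineage reached another business too. The shed's population acquired a few shared changes, and then some descendants accumulated many of their own. A cousin from elsewhere that changed very little can now be nearer to a shed isolate than those descendants are. Membership shows in the few shared changes.

A seven-allele rule misses that distinction. UPGMA can miss it too, because it treats every branch as evolving at the same speed. Neighbor joining lets the speeds differ, so that is the tree you build. Give it assembly-based calls, or those merged with assembly-free calls, since assembly-free core calls alone can mislead it. Add unrelated isolates with the same pattern, root on an outgroup, and ask whether your patient is inside the clade of shed isolates and linked cases.

We have too little evidence to say how often this succeeds. So check that your known outsiders stay outside, always confirm with whole-genome MLST or SNPs, and get that interview before you decide.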